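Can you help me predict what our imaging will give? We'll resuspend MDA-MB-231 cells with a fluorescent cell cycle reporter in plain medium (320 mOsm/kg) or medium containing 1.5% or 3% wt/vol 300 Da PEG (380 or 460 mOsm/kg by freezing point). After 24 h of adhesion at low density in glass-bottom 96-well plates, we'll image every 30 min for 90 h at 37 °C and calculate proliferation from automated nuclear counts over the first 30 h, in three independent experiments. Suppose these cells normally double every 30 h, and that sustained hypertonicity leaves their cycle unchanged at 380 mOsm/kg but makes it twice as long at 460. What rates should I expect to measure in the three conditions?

A 30 h doubling time corresponds to a growth constant of ln 2 divided by 30 h, and a 60 h cycle gives half that. The question is whether your counting window captures those sustained rates.

I first checked whether the stress could fade or drift. Your PEG concentrations are 50 and 100 mM, broadly consistent with the measured increases of 60 and 140 mOsm/kg. The cells occupy far less than a thousandth of the medium volume, so uptake cannot deplete it. Initial shrinkage and volume regulation take minutes to hours, largely within the 24 h before imaging. Counting ends 54 h after plating, when a sparse culture should still have room and nutrients. Evaporation matters more, since losing 10% of the water would take 380 to about 420 mOsm/kg, but humidified interior wells should lose only a few percent by then.

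I also considered whether PEG itself could slow growth or kill cells. To reduce the apparent rate at 3% by a quarter, it would need to kill roughly 8% of the cells over the window, on top of the osmotic effect. Clean PEG 300 is fairly inert at these concentrations, and its main action is to raise osmolality, so I would not build an extra penalty into the prediction. An iso-osmolar sorbitol condition would be useful if you later want to demonstrate that the effect is independent of the solute.

You should expect about 0.023 per hour in plain medium, 0.023 per hour in 1.5% PEG and 0.012 per hour in 3% PEG, equivalent to 0.8, 0.8 and 0.4 doublings per day. Over the first 30 h, nuclear counts should rise about 2-fold, 2-fold and 1.4-fold. Fit the slope of log count against time, and combine the reporter channels so that nuclei are counted throughout the cycle.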